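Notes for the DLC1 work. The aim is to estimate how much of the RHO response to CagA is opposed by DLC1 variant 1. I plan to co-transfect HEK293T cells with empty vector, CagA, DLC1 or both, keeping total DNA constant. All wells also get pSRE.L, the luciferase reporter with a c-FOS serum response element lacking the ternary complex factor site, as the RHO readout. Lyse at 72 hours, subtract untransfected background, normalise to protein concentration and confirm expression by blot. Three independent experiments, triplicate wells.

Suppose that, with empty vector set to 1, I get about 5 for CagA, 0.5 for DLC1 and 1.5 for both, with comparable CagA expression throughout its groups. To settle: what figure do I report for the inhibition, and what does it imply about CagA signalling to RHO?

Your signal starts as RHO-GTP, which drives actin polymerisation, frees MRTF to activate SRF, and ends as luciferase per unit of protein. The first place anything else could enter is the promoter. CagA also activates ERK, but removing the ternary complex factor site largely closes that route. RAC or CDC42 could still contribute through actin. However, they would have to supply much of the induction to overturn the reading, and its strong suppression by a GAP that prefers RHO argues against that.

Further along, signal could be left behind in lost cells. DLC1 can round and detach transfected cells over 72 hours, while untransfected neighbours still contribute protein. Explaining the fall from 5 to 1.5 that way would require losing about 70% of the expressing cells or their output. That should also reduce CagA on a blot of the same lysates, so comparable expression makes it unlikely.

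At the final calculation, basal activity must be separated from the response. CagA adds 4 units without DLC1 (5 minus 1) and 1 unit with it (1.5 minus 0.5), so 75% of the increment disappears. Comparing 1.5 directly with 5 gives 70%, but includes basal signal. DLC1 also halves the baseline, so CagA's fold induction falls only from 5 to 3. Lowering basal activity is expected of a GAP acting on the shared RHO pool.

Report about 75% inhibition of the CagA-induced increase in reporter activity, calculated within each experiment, and show all four values with the 50% basal reduction. This supports CagA signalling largely through RHO activity that DLC1 can oppose. It doesn't show that CagA acts by inhibiting DLC1, or that the remaining quarter is RHO-independent, since suppression may simply be incomplete. The figure describes the reporter at this DLC1 dose and need not equal the percentage fall in RHO-GTP.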